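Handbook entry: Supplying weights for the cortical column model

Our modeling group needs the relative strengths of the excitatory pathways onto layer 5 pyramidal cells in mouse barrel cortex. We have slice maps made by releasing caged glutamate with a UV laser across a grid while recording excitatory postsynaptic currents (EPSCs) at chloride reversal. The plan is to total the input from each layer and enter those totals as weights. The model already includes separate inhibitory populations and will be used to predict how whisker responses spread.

Remap with parvalbumin (PV) interneurons silenced before handing over weights. Each flash also fires PV cells, which spike first and apparently keep excitatory neighbors from firing. Voltage clamp cannot recover those inputs. Roughly a third can be missing, unevenly across layers, so rescaling fails and the model would count inhibition twice.

1. Inject Cre-dependent eNpHR3.0 halorhodopsin virus into PV-Cre mice 2–4 weeks ahead. Confirm grid coverage, because expression spreads only 0.5–1 mm.
2. Use room-temperature ACSF with 2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate and 50 µM D-AP5. Avoid GABA-A blockers, which cause epileptiform activity. GABA-B blockers leave fast inhibition intact.
3. Record with cesium gluconate near −60 mV to isolate EPSCs.
4. Start with 355 nm, 50 mW flashes lasting 0.3–0.8 ms. Visit sites 100 µm apart pseudorandomly, one every 5 seconds, to allow recovery.
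5. Apply full-field 593 nm light from 7 ms before until 60 ms after each flash, through a dichroic that reflects yellow and passes UV. Choose an intensity that abolishes evoked spikes in cell-attached recordings from labeled PV cells, since everything else depends on this.
6. Map each cell with and without yellow light, so it serves as its own control.
7. Sum EPSCs beginning at 3–25 ms, because earlier events are direct responses. Subtract spontaneous rate × mean amplitude × 22 ms.
8. Check inhibitory currents near −5 mV. Those beginning at 2–10 ms should fall by roughly half or more, with later ones largely spared. Confirm that the EPSC rate returns to baseline within about 10 ms, since a longer rise suggests polysynaptic recruitment.
9. Supply the silenced totals and each layer's silenced-to-control ratio. Any presynaptic spike counts used for normalization need matching illumination.

Label the weights as lower bounds, because some PV cells lack opsin, other interneurons remain active and slicing cuts axons. The evidence is limited and the mechanism inferred, so rely on your own ratios.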